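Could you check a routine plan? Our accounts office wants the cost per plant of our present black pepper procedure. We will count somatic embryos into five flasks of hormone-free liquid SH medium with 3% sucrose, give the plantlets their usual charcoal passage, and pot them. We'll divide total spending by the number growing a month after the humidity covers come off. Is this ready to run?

Yield estimates for a process with several stages can be inflated when a promising intermediate is counted as a finished product, because it may still fail further on. Surfactant-coated RNA delivery particles, for instance, can have normal size and charge yet never enter cells.

Pepper offers such an opening. Sucrose gives plenty of plantlets, but with weak roots, and about half die during hardening despite the charcoal, whereas 3% glucose gives thick taproots and near-complete survival after direct potting. A flask count would make your procedure look too cheap.

That error needs an early count, though, and yours comes after establishment in soil. Any hardening deaths are already in the figure, and it is the present procedure you want priced. Run it as written, dividing spending by established plants.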